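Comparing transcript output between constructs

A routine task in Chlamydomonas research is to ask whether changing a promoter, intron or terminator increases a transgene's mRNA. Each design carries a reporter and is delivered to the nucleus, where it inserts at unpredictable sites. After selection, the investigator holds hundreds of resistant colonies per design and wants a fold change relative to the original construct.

The first quantity to establish is the fraction of colonies that express. It spans under 5% to about 80%, and non-expressers often predominate. Combining everything seems to average out insertion sites, but it can dilute the transcript until RT-qPCR mainly reads background. Differences obvious by luciferase then disappear, however many colonies are added.

Measure reporter activity in equally sized random samples, starting near 160 clones per design. Subtract the untransformed signal and normalize to chlorophyll fluorescence. Where most clones of every design express, enrichment may be needless. Where few do, grow the five strongest separately, confirm their activity and pool equal cell numbers for DNase-treated RNA. Each pool is one biological sample, so repeat the transformation.

Fold change is 2^(−ΔΔCq), where ΔΔCq is the test design's transgene-minus-reference Cq less that of the original. Label it as a comparison of top expressers, and state the fraction expressing and unselected pool activity separately.

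Support for this precaution is narrow, and laboratories report mixed results. Check locally that transcript levels follow activity and stand well above parental and no-reverse-transcriptase controls.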